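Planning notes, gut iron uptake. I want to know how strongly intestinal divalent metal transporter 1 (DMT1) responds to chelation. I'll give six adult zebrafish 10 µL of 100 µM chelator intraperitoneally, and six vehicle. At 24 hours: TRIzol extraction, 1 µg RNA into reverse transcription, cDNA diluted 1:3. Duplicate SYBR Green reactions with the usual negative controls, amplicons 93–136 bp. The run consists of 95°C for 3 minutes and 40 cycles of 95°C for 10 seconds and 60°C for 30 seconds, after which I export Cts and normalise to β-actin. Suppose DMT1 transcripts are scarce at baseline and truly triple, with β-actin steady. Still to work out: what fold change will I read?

Let's imagine we read only 1.3-fold, with clean negative controls, and work backwards. SYBR Green reports any double-stranded DNA, and our run ends without a melt curve, so we never check what produced the Ct. A constant unwanted signal would compress the response. If it equalled the baseline DMT1 signal, we would read four over two, or twofold. To get down to 1.3, it would have to be almost six times the baseline signal.

Could primer dimers or genomic DNA supply that much? Both matter more with a scarce target, but dimers that strong would usually appear in the no-template wells, and genomic carryover from TRIzol would appear in the no-RT wells. If the usual negatives include both and are clean, neither is a good suspect.

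What those controls cannot see is mispriming on another cDNA, so let's size that up. Assuming a 20 µL reverse transcription and 1 to 2 µL of diluted cDNA per well, we load roughly 15 to 35 ng of RNA equivalent, on the order of a thousand cells' worth or more. Even around one transcript per cell should give us hundreds of templates and a Ct of roughly 28 to 31, which is normally quantifiable. An off-target product would have to compete with a short, perfectly matched amplicon at 60°C. A poor primer pair can allow that, but nothing here suggests we have one. Imperfect efficiency matters little too, since 90% efficiency treated as perfect doubling turns threefold into about 3.3-fold.

We should therefore read about threefold, with DMT1 coming up roughly 1.6 cycles earlier in treated fish and β-actin unchanged. Appending a melt curve and checking the product size once on a gel would cheaply confirm what we amplified, but their absence is no reason to predict a smaller number.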